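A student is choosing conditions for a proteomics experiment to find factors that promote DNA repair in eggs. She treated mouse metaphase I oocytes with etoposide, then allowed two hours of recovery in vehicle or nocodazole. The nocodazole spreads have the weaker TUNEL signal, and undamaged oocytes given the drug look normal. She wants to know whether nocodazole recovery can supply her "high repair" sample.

**1. Should she collect that sample?**

She should not, because it would probably contain unrepaired chromosomes, and her candidate proteins would be misinterpreted. Damaged bivalents become disorganised while recovering without microtubules, and TUNEL can drop below that of repairing controls while damage persists. Poor access for the labelling enzyme is the likely cause, although this is inferred.

**2. Why does her control not settle the matter?**

Disorganisation requires damage and spindle loss together, so nocodazole alone leaves chromosomes looking normal. A sample fixed straight after etoposide would also reassure her falsely, since it still labels in the drug. Validation needs oocytes that were damaged and then recovered in nocodazole.

**3. How should she choose her conditions?**

She should score cruciform bivalents and normal SMC3 and SMC4 axes, and set aside TUNEL rankings wherever structure differs. She should then run comet assays on undamaged, freshly damaged and recovered oocytes, with and without drug. For each assay and replicate, the fraction remaining is (recovered − undamaged)/(freshly damaged − undamaged). A condition earns the label "high repair" only if the comets agree.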